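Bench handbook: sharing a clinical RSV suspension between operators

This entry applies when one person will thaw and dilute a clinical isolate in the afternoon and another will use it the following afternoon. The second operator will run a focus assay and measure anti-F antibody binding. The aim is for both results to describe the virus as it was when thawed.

1. Move the thaw to the assay day whenever possible. A cold-sensitive isolate refrigerated in suspension for a day loses essentially all infectivity and over half of its prefusion F signal. Its particles still attach to cells but fail to fuse.

2. For an isolate with no storage record, compare aliquots held for a day at 4 °C and 20 °C with untreated virus. Many clinical isolates lose infectivity in the cold, but some are stable.

3. Dot blot with AM22 (1:500) and palivizumab (1:1000) separately, and normalize AM22/(AM22 + palivizumab) to untreated virus. AM22 detects only prefusion F. Palivizumab detects total F, which stays constant despite the damage.

4. Titrate the aliquots too, because substantial prefusion signal can remain after infectivity has gone.

5. Refrigerate isolates whose chilled readings stay near baseline, since they need no change. Assay those that keep poorly at both temperatures on the day of thawing.

6. Leave a cold-sensitive isolate that must wait in the 20 °C incubator, which largely preserves infectivity and partly preserves prefusion F. Label it "Keep at 20 °C" for the next operator.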